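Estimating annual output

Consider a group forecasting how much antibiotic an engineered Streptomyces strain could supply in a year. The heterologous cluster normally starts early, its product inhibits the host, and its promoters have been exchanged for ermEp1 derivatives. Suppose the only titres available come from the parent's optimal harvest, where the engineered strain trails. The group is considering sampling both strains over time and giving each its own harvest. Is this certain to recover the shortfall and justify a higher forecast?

No. Separate harvests are the first thing to try when production curves differ, but the engineered strain may simply make less.

The measurements are still needed. Without them, the forecast may treat an unfinished culture as a finished one. In pamamycin-producing S. albus, such promoter exchanges can delay production and extend it for days beyond the parent's maximum. That behavior is unexplained and known from only a few clones, so with another antibiotic it is a possibility to test.

Grow both strains in triplicate from matched inocula. Determine product and biomass at 12 h intervals from inoculation to 96 h, with an extra point near 18 h, and continue wherever titre is still increasing.

For each candidate harvest time, calculate annual output as titre × working volume × fractional recovery × batches per year. The number of batches is the available operating time divided by the sum of culture and turnaround times, so a later harvest must repay its extra days. Base the forecast on the measured strain and harvest time that give the greatest annual output.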